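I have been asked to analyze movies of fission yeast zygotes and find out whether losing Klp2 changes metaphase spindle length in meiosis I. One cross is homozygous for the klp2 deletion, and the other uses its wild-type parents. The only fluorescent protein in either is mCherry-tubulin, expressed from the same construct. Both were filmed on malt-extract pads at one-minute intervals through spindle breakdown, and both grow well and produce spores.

These movies come from labeled tubulin incorporating into microtubules, so each frame gives me a spindle length under whatever motors the cell has. Here that means the native set in one cross and the native set minus Klp2 in the other.

I would worry about the reference if it carried a fluorescent motor. Such fusions can pass growth and spore checks while behaving as partial mutants in meiosis I, and a Klp2-GFP reference could hide part of the deletion's effect. But the only label is on tubulin, and both crosses share it. There is no motor fusion to validate, so the ordinary comparison is the right one.

I will trace pole-to-pole distance in each zygote, identify the plateau between assembly and anaphase elongation, and take its mean as that cell's metaphase length. With genotypes hidden during tracing and each zygote counted once, I will report the difference between crosses with a confidence interval. I can read a reproducible difference as the effect of losing Klp2 under these imaging conditions.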